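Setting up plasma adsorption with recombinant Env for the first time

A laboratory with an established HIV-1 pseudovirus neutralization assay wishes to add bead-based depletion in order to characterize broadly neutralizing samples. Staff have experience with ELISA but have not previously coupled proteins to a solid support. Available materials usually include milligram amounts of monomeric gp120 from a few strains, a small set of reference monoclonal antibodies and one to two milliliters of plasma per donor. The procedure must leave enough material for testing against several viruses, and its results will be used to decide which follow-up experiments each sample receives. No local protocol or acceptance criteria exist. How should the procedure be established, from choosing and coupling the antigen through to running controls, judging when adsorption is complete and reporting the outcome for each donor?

Use tosyl-activated magnetic beads, and validate the procedure with monoclonals spiked into seronegative plasma before using donor samples. Choose the gp120 that binds each plasma best, ideally from a strain it neutralizes.

Couple about 1 mg per 25 to 50 mg of beads overnight at 37°C in the manufacturer's buffer, avoiding Tris and glycine. Block with BSA, wash, and prepare BSA-only beads alongside. Confirm binding of VRC01 and a glycan-dependent antibody such as PGT128, where the strain permits. If coupling damages these epitopes, try gently biotinylated gp120 on streptavidin beads.

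Dilute 100 microliters of heat-inactivated plasma 1:10 in medium and rotate with about 10 mg of beads for an hour. Remove the bead buffer first to avoid further dilution. Repeat with fresh beads, usually for three rounds, saving a little each time for ELISA. This supplies roughly five viruses in duplicate from 1:20, depending on assay volume.

Reasonable acceptance criteria are at least 95 percent loss of gp120 binding with a plateau, removal of spiked VRC01, retention of a gp41 antibody, and mock titers within twofold of untreated plasma.

Report the antigen, ELISA depletion and paired mock and adsorbed ID50s for each virus. Send drops of threefold or more to CD4-binding-site mapping, and treat smaller reproducible drops as partial. Label retained activity "not adsorbed by this gp120" and try a second strain before pursuing trimer or MPER specificities.

Whatever the adsorption shows, reserve plasma to test single and double glycan knockouts at the V3-glycan (N332) site in four or more sensitive strains. Plasma antibodies to this site can stay behind even when ELISA depletion is complete. How often is uncertain and may vary by cohort, so compare adsorption and knockout results for each donor.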